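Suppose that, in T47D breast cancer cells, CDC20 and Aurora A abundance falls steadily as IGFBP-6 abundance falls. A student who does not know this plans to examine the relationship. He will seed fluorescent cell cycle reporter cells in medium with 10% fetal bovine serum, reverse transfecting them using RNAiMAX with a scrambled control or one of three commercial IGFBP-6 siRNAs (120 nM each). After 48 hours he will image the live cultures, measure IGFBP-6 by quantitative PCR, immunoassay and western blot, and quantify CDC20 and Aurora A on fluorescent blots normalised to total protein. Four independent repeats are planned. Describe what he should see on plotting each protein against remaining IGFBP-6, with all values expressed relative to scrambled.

Each siRNA directs cleavage of IGFBP-6 mRNA with its own efficiency, so the three will probably leave different amounts of protein. Fluorescent blots give a signal proportional to abundance within their linear range, and normalising to scrambled places the control at (1, 1).

Could interferon signalling, triggered by a fairly high siRNA dose of 120 nM, distort the plots? Short synthetic duplexes are generally weak triggers of cytoplasmic RNA sensors, and sequence-dependent sensing through TLR7 and TLR8 occurs mainly in immune cells. The scrambled control also receives the same RNA and lipid load, so shared effects largely divide out. Interferon is therefore unlikely to overturn the trend.

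**Both plots should show a positive relationship**, with CDC20 and Aurora A falling steadily from (1, 1) towards the lower left. The strongest knockdown should give the lowest levels, with weaker knockdowns in between and the four repeats scattered around the trend. Equally effective siRNAs will cluster together. The two proteins need not share a slope, and neither line has to pass through the origin.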